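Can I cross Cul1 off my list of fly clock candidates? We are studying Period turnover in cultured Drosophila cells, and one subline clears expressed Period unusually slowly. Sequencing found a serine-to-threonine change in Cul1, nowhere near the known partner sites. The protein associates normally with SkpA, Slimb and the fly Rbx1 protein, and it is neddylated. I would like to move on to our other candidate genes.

Keep it on the list for now. You have shown that Slimb joins the scaffold, which leaves open whether Slimb then binds Period. A chemically modest cullin change can apparently weaken that second interaction while sparing everything you measured. The evidence comes from a single human CUL3 variant, so it needs checking in flies.

Set up empty vector, normal Cul1 and your variant, keeping Slimb and the two cullins at comparable levels. Confirm that normal Cul1 lowers Period, and see whether the variant does. In parallel dishes, equalize Period with a short proteasome block, pull down Slimb and compare the Period-to-Slimb ratios. Without that block, extra Period could make weak capture look adequate.

Then apply RNAi against Cul1 and against Slimb in your subline and several ordinary lines. Separately, inhibit Doubletime, the kinase that primes Period for recognition. If effective treatments raise Period only in the ordinary lines, the pathway is probably idle in yours. Sequence Slimb and the Period degron too, and test whether restoring normal Cul1 restores clearance.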